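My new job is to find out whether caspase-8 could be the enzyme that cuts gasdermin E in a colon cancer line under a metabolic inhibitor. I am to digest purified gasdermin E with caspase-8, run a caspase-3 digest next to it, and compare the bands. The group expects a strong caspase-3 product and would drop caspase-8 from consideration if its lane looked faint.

A faint caspase-8 lane is what I should expect in standard buffer. This enzyme cuts gasdermin E markedly better at pH 6.5, and a strong caspase-3 lane would do nothing to warn me that I was underestimating it.

I will split a MES/HEPES reaction buffer three ways and adjust it, at 37 °C, to pH 6.5, 7.0 and 7.4. Each condition needs 2 µM substrate alone and with 100 nM enzyme. Samples from 0, 30 and 120 minutes will let me compare the share cleaved. My acidic set also needs a caspase inhibitor and D270A gasdermin E, either of which should make the fragment disappear.

The cells are a separate question. Dependence on caspase-8 is established for A375 melanoma cells given DHN, so I have to check our line and drug. I will measure intracellular pH and knock down each caspase on its own. Should our cells stay neutral, the neutral digest is the relevant one and caspase-3 remains the established route.

Caspase-8 stays on the candidate list until I have the acidic digest and those cell measurements.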